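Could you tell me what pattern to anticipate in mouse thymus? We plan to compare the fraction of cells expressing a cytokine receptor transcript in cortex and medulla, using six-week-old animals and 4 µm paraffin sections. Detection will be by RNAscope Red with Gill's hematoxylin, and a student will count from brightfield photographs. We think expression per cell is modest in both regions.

Your two regions offer different backgrounds for the same faint mark. When one background is darker and more crowded, it can swallow more of the signal, creating a difference where the underlying frequencies are equal.

Thymic cortex is nearly solid with small, deeply staining nuclei, while the medulla is paler and looser. I would suspect an undercount in both, worse in the cortex, which you might misread as the receptor switching on as thymocytes mature. Hematoxylin-stained nuclei do hide red dots in mouse marrow, although that evidence is qualitative and thymus needs its own check.

Fortunately, the red deposit is also a fluorophore. Have your student photograph every field through a TRITC/Cy3 filter as well, before labelling any cell negative. Set the detection threshold on a negative-probe section at the same exposure, and score the same cells both ways. For each region, divide the number positive only in fluorescence by all those positive in fluorescence. That gives the fraction brightfield misses, and if it is appreciable in either region, base your comparison on the fluorescence counts.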